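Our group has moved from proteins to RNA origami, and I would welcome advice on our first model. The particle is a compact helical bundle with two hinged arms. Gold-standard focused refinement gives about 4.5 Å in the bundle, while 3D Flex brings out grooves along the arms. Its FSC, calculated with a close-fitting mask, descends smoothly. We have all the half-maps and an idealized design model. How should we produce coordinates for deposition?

Before fitting anything, look at what that close-fitting mask leaves out. With RNA as with protein, 3D Flex applies a single learned deformation model to both halves. This can make their noise agree, and agreement located mainly in the surrounding ice vanishes from a masked curve. A noise-substituted curve is no replacement, since it deals with masking effects.

First, keep the focused reconstruction of the same particles as your control. From unfiltered half-maps, generate four FSC curves: each reconstruction without a mask, and each with the same tight mask.

Second, read the unmasked pair right up to Nyquist. An earlier fall is normal. The warning is a shelf, hump or upturn at high frequency that the control lacks. Write down the resolution at which it begins, as there is no universal cutoff. Should the control have it too, investigate something common to both, such as particles picked twice.

Third, assess local resolution and density in both maps for the bundle and for each arm.

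Fourth, choose your refinement target. If there is no warning and the density is better, use the flexible map to its local resolution. If there is a warning, trust nothing in it at that resolution or finer. You can still place an arm whose resolution is clearly coarser. Low-pass filter to that arm's resolution or a little coarser, and fit the design helices with distance restraints, without reading individual bases from the density. Afterward, refine the whole RNA against the focused map, retaining reference restraints so the arms keep their shape.

Finally, verify that the duplexes follow the filtered grooves, and obtain a model-map FSC against the focused map. Deposit the masked and unmasked curves, and state which map supported the bundle and each arm.

This artifact is poorly characterized, and a clean curve cannot guarantee an unbiased map. Check any surprising departure from your design against the control density.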